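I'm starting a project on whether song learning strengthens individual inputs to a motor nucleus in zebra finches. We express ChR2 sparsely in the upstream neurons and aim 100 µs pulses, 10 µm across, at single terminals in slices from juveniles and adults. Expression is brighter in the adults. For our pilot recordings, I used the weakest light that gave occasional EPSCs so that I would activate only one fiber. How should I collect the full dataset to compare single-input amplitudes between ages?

Change how you set the light first. A terminal lit just above threshold need not release in an all-or-none way. Its successes can be delayed, erratic and as small as miniatures, roughly 40% of the unitary size, probably because slow depolarization lets in less calcium. Your pilot setting could therefore hide or distort an age difference.

Follow these steps at every terminal.

1. Find an isolated responsive site. Starting below threshold, increase energy (power × duration) through several levels, recording 80–100 trials at each.
2. Search at least 10 ms after each pulse so that small, late events are counted. Graph failure rate, success amplitude, latency and jitter (the SD of latency) separately.
3. Fit a sigmoid to mean response versus energy. Divide energies by the half-recruitment value to compare sites. That value can differ twentyfold, probably with depth and expression, so do not share one setting across terminals or ages.
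4. Select the lowest energy where success amplitude and failure rate are both flat and latency is short and consistent. Some failures may persist. Use only plateau successes for your age comparison. This step matters most.
5. Do not reject a site because successes grow just above threshold. A further jump after the plateau is what suggests a second fiber.
6. Let the small spot provide isolation. At the working energy, move it in 2 µm steps and confirm that responses vanish within about one diameter. Avoid extra energy, which widens the activated area while ChR2 saturates at the center.
7. Compare amplitudes with miniature and electrically evoked currents. Finish by confirming that TTX abolishes responses, although that alone does not prove normal release.

The evidence comes from few fibers at one synapse type, and other labs' findings are mixed. Examine your first curves at both ages to learn whether finch terminals behave this way.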